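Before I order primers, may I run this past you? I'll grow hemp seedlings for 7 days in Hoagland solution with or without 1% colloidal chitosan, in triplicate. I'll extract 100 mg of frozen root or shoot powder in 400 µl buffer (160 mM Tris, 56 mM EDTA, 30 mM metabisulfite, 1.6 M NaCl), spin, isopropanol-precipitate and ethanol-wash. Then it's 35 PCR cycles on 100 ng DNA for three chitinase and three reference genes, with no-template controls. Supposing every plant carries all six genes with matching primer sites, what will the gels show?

Let me think about the template first. You're amplifying genomic DNA, and a week in chitosan may change how much the chitinase genes are transcribed, but it won't change whether they are there.

Could chitosan clinging to the roots bind the DNA and spoil those reactions? It binds well when protonated, but in Tris at the usual pH of about 8 it is largely uncharged and insoluble, and 1.6 M salt weakens any remaining attraction. It should go down with the debris in your spin. Precipitation and washing will remove most of the EDTA and salt, too.

Then 100 ng of hemp DNA is roughly a hundred thousand genome copies, so 35 cycles should take each reaction to about its plateau, evening out small differences in input. If you want to measure induction, you'll need RNA and RT-qPCR.

On these gels, you'll see a band of the expected size for all six genes in every root and shoot sample, looking much the same with or without chitosan, and no product in the no-template lanes.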